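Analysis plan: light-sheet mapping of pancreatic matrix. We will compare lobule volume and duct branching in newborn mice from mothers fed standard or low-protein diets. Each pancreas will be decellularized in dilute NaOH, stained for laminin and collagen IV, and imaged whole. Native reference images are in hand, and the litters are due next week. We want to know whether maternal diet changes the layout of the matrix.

Preparation. Newborn matrix can collapse when its cells are removed, even in brief, dilute NaOH, so our volumes would reflect processing damage. We will therefore crosslink each gland while its cells still support it. Aldehydes would fix cell contents too, whereas the carbodiimide EDC is thought to remain outside intact cells.

Immediately after dissection, both groups will receive 5 minutes at room temperature in fresh 5 mM EDC hydrochloride in 0.1 M MES, pH 4.7. Only then will they receive acetone for 2 hours, changed halfway, 10 mM NaOH until transparent (about 20 minutes), and about 500 U of DNase I for 2 hours at 37°C. We will agitate throughout, rinse with ultrapure water after each treatment, and finish with three days in PBS with penicillin and streptomycin.

Acceptance criteria. Because support for this treatment is qualitative, we will first compare native glands with scaffolds made with and without EDC. Diet comparisons will proceed only if treated scaffolds show open acini and continuous basement membranes, with nuclei, cytoplasm and E-cadherin removed.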